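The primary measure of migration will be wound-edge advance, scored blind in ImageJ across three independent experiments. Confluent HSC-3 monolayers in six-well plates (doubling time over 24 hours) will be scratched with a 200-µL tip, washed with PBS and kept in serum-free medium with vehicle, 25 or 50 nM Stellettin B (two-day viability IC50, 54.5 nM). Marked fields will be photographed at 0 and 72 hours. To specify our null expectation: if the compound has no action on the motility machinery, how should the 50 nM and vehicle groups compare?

Let's ask what moves a wound edge. We need cells that crawl, but also a healthy, crowded sheet behind them. Comparing with vehicle isolates motility only if survival and division are similar in both groups.

We might hope that serum starvation and slow doubling remove the growth difference. They reduce it, although 72 hours leaves room for some division in vehicle wells that the compound would suppress.

Survival is the larger problem. At 50 nM we are almost at the concentration that halves the viability signal in two days, and we are exposing cells for a third day without serum's survival factors or drug binding. Confluence may protect them somewhat, and the IC50 may partly reflect arrest, but we would need nearly all of that effect to disappear for the groups to be comparable. Dying or detaching cells will slow the edge and may even make it retreat.

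So under our null, we should expect clearly less advance at 50 nM than with vehicle, even with no action on the motility machinery. To test motility, we should image over roughly 8–24 hours at doses shown to preserve cell number and viability in matched serum-free monolayers, ideally tracking individual live cells. We cannot assume that 25 nM is harmless either.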